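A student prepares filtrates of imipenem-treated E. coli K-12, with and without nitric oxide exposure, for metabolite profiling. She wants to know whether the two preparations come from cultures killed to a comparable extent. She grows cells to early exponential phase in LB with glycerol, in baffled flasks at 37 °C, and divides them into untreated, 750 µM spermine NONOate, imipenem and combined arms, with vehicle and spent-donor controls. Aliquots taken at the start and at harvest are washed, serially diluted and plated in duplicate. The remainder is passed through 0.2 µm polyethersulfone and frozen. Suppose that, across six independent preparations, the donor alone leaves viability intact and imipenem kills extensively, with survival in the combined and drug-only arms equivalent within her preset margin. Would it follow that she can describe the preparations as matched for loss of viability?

The claim rests on how faithfully colonies on the plates represent survivors in the flasks at harvest. Imipenem carried over with the cells could keep killing on the agar, but washing and dilution make that unlikely. Washing can lose cells, although the starting and harvest samples receive the same handling. Imipenem also produces fragile, rounded cells that may burst during processing. Unequal losses between arms are conceivable, but this medium is not designed to preserve wall-deficient cells, and recovery as colonies is the usual working definition of viability.

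Nitric oxide could inhibit respiration and slow growth, protecting cells from a drug that needs active wall synthesis. Intact viability with the donor alone would not exclude that. However, she has measured the combined arm directly, and appreciable protection would have appeared as greater survival. The spent-donor control addresses spermine and breakdown products such as nitrite. Some nitric oxide will oxidise or escape in baffled flasks, which affects the exposure achieved but does not alter whether the final counts match.

The counts also come from the cultures that supply the filtrates, at the time of harvest. Equivalence within a preset margin across six preparations is positive evidence of similarity, taking the stated survival values to be countable results above the detection limit.

What passes through the filter is a separate matter. A dead cell may lyse and release its contents, or stay intact and be retained with them, and nitric oxide could change that balance or alter metabolism before death. Equally killed cultures can therefore yield different filtrates. That bears on interpreting the profiles, but her proposed description makes no claim about equal lysis or composition.

Yes, I am fairly confident that she can describe the preparations as coming from cultures matched for loss of viability, as measured by colony counts at harvest within her stated margin. The risk of that description misleading is low, and she should go ahead as planned.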